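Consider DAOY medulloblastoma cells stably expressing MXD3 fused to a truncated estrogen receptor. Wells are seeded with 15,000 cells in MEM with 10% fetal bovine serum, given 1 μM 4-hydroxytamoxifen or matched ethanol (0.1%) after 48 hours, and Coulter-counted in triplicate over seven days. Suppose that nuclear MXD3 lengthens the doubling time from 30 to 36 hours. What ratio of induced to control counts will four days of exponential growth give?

The truncated estrogen receptor holds the fusion protein in an inactive complex with chaperones, largely in the cytoplasm. Binding of 4-hydroxytamoxifen releases it, allowing MXD3 to accumulate in the nucleus within hours, a short delay in a four-day experiment.

Only the induced wells receive the drug, so any effect of its own on growth would be counted as an effect of MXD3. However, 1 μM is a standard dose for these fusions, and general toxicity usually requires roughly 5–10 μM or more. Proteins in the 10% serum also bind much of the compound, lowering its free concentration. The inducer is therefore unlikely to rival a 20% lengthening of the doubling time, and the ethanol is the same in both groups.

Over 96 hours from induction, control cells complete 96/30 = 3.2 doublings, a 9.2-fold increase. Induced cells complete 96/36 = 2.67 doublings, a 6.35-fold increase. Both groups grow alike for the first 48 hours, so their starting number cancels:

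Induced/control = 2^(2.67 − 3.2) ≈ 0.69.

If the 15,000 seeded cells reach roughly 45,000 by induction, the counts four days later will be about 290,000 in induced wells and 420,000 in controls, a gap that triplicate Coulter counts should readily resolve. **The expected ratio is about 0.69, or 31% fewer cells with nuclear MXD3.**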